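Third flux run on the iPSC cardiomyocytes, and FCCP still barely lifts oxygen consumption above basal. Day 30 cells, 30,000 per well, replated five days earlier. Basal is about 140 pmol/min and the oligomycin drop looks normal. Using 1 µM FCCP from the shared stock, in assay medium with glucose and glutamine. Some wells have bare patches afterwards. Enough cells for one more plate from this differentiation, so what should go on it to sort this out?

Use the plate for a titration of fresh FCCP, with and without pyruvate. My best bet is a weak stock or the wrong dose, followed by limited substrate, then cells lifting during mixing.

Assuming 96 wells, give half your current medium and half the same plus 1 mM pyruvate, both at pH 7.4. In each half, test fresh FCCP at 0.25, 0.5, 1, 2 and 4 µM, alongside the shared stock at 1 µM, with five or six wells each. Use the remaining wells for fresh FCCP without oligomycin, which can depress the maximum, and keep four blanks. Finish with rotenone and antimycin A. With only 24 wells, titrate by successive injections instead.

If fresh beats shared at 1 µM, replace the stock. A peak at another concentration points to dose, while a lift only with pyruvate points to fuel.

Photograph the wells before washing, before the run and afterwards to see when the patches appear. Coat freshly with fibronectin or Matrigel, leave some liquid behind during washes, and exclude wells that lose cells, since detachment mid-run can mimic a poor response.

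If intact wells stay flat throughout, the cells may have little reserve, which is plausible for immature, beating cardiomyocytes. A few wells of a line known to respond would make that convincing, and I'd then try fatty acid maturation medium on the next differentiation.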